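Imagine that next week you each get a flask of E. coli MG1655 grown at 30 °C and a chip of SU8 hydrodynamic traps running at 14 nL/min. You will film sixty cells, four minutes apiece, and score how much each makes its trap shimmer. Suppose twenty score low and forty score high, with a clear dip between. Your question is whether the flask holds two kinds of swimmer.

It's tempting to say yes. But watch one of these trapped cells and you may see it thrash, settle, and thrash again, its signal changing about threefold. Catch it mostly settled and you file it beside cells that never speed up. Your neighbour will make the same error, so agreeing with each other proves little.

Here is what to do. Use phase contrast, 50 frames a second, and get the trap's mean intensity in every frame. Throw away the entrance and the exit. Now move a 5-second window along, and divide the standard deviation inside it by the standard deviation of an empty trap. Call that M of t. It tells you about motion in confinement, so please don't label it speed.

Run dead cells at the same flow, and your own strain with 20 micromolar CCCP to stop the motors. Over a whole recording they score around 2, your low peak around 4, and your high peak around 12. The controls spill into the low peak, so don't begin by cutting out supposed nonswimmers.

Now for the step I most want you to remember. Plot M of t for those twenty. Do many visit the high level? Then twenty is an overcount. Do they stay down, even when you film longer? Then keep the original scores and compare with your stopped cells.

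If they switch, try this first, although it isn't established as more accurate. Pool the windows, letting each cell count equally, fit two Gaussians, and draw a line where the weighted densities meet. Each cell's fraction of windows under the line is q. To start, above 0.9 is persistently slow, below 0.1 is persistently fast, and in between is switching.

Then change the window, the cutoffs and the filming time. If the slow fraction keeps sinking as you film longer, you have an upper bound. For error bars, resample the class's cultures and cells, because overlapping windows aren't independent.

In your report, give me how much time was spent slow, how many cells stayed slow, and how long you watched.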